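Plaque counting is supposed to measure how well bacteria resist a phage, by tallying the holes that it eats in a bacterial lawn. Partial resistance can go unnoticed, probably because even a poorly multiplying phage makes a hole. Any easily satisfied test risks giving unequal performers the same score.

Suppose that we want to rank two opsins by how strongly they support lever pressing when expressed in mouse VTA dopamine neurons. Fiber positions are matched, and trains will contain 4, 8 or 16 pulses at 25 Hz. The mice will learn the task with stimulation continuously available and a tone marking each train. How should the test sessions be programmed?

Carrying the training schedule forward would set a low bar, and once a bar is cleared, further strength goes unrecorded. Like the struggling phage, the poorer opsin might earn full marks, here probably because pressing has a top speed. We would wrongly call the opsins interchangeable.

Immediate re-arming can leave all three train lengths near one ceiling, so remove the tone and start with a 1 s lockout after each train ends. Not all laboratories see the same effects of waiting: 3 s can depress all responding in mice, while rats can bridge 20 s. Check in a pilot that the train lengths separate, extending the lockout slightly if all stay high and trimming it if all fail. Then test both opsins at that same setting.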